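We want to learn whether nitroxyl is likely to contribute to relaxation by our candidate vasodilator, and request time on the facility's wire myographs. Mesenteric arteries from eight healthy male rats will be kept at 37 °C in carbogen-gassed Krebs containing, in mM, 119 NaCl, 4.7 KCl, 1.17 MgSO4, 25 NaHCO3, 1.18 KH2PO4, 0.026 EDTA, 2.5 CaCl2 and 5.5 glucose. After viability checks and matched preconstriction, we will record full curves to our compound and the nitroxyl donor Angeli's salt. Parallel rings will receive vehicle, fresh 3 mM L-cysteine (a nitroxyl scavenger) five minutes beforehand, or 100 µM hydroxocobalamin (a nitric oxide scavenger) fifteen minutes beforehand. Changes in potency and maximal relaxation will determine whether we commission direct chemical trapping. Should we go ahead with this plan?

Your comparison depends on nitroxyl remaining nitroxyl in the bath. Trace copper in physiological buffers can oxidise it to nitric oxide, which would make even Angeli's salt behave like a nitric oxide donor. However, your Krebs contains 26 µM EDTA. Calcium is about a hundred times more abundant than the chelator, but EDTA binds copper roughly a hundred million times more tightly, so contamination at a micromolar or less will still be sequestered. That route is already suppressed.

Cysteine could also oxidise under carbogen before the curves are finished. That reaction is largely metal-catalysed, so the same EDTA slows it, and you are adding fresh solution only five minutes beforehand. Even if half were lost, the remaining 1.5 mM would greatly exceed the nitroxyl released by micromolar donor, and thiols trap it within milliseconds at that concentration.

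Angeli's salt releases nitrite as well, which raises the possibility of a second dilator in your positive control. It yields about one nitrite per nitroxyl, though, and nitrite is a far weaker relaxant in oxygenated buffer at physiological pH. Any contribution should be confined to the top of the curve, with little effect on potency.

Finally, neither scavenger is perfectly selective, and cysteine might react directly with your compound. This would matter if you were claiming proof of mechanism, but you are only deciding whether to commission the chemistry that would test it. Running Angeli's salt against both scavengers shows what a nitroxyl response looks like in these arteries, while vehicle rings and matched preconstriction make the shifts comparable within each of your eight rats. A similar pattern with your compound would be reasonable grounds for trapping.

Yes, go ahead as planned. I am fairly confident that this design will tell you whether direct chemical trapping is worth commissioning.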